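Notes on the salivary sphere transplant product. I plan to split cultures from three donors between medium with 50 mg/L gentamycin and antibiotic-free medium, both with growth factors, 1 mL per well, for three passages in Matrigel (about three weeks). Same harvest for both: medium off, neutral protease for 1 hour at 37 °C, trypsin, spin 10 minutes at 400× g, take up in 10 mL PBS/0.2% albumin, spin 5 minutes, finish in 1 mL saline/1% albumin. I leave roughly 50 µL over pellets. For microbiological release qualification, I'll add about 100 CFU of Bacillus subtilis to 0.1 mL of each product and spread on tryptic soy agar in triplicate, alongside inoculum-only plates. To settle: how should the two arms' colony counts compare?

The comparison depends on how much active gentamycin reaches the agar. Bacillus subtilis is sensitive, with inhibition beginning at roughly a tenth to a few tenths of a milligram per litre, so carryover from 50 mg/L deserves a calculation.

Suppose, pessimistically, that the liquid over the first pellet is still full-strength medium. Taking 50 µL into 10 mL dilutes it about 200-fold, and taking the next 50 µL into 1 mL dilutes it another 20-fold. The product then contains about 0.0125 mg/L, already below the inhibitory range, and the protease and trypsin additions lower this further. A 0.1 mL sample delivers at most about 1.25 ng, which diffuses into roughly 20 mL of agar to give a concentration over a thousand times too low to inhibit growth.

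Drug could escape that arithmetic by travelling with the pellet, since cationic gentamycin can bind matrix and slowly accumulates in cells. However, the Matrigel is digested before washing, and the cells occupy little volume. As a rough estimate, a million cells occupying 2 µL, even at five times the medium concentration, would hold 0.5 µg. Only a tenth of that would be plated, mostly inside intact cells. Complete release into the agar would give about 0.0025 mg/L, still some fortyfold below the low end of the inhibitory range. Gradual leakage from cells spread across the plate is therefore unlikely to suppress colonies.

The two arms should give essentially the same counts, about 100 colonies per plate for all three donors, matching the inoculum-only plates. Counting variation alone will scatter individual plates between roughly 80 and 120. Both arms should meet the usual factor-of-two recovery criterion, showing that culture in gentamycin does not interfere with detection of this organism by this plating method after the stated washes.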